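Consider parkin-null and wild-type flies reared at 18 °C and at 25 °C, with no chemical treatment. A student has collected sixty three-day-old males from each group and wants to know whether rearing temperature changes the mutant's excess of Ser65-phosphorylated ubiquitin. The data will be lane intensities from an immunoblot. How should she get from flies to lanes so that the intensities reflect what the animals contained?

The telling detail is that these mutants accumulate damage chronically, so their pS65-Ub lies mainly on disrupted, often greatly enlarged muscle mitochondria. The signal's carriers are physically unusual.

Let H be the signal on ordinary mitochondria, assumed similar in both genotypes, and D the extra signal on damaged ones. If a preparation recovers proportions h and d, then:

Wild-type signal = hH

Mutant signal = hH + dD

Observed ratio = 1 + (d/h)(D/H)

The true ratio is 1 + D/H, so the measurement is faithful only when d equals h. As d falls, the ratio approaches one, however much protein is loaded.

Crude enrichment behaves as though d were much smaller than h. Enlarged organelles might leave in the clearing pellet, or their fragments might stay suspended. Neither the route nor d has been determined, but most of the effect can vanish. ATP5A offers no correction, because its depletion from damaged mitochondria means it chiefly tracks h.

To bring d close to h, dissolve both populations before separating anything:

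1. Chill RIPA (50 mM Tris pH 7.4, 150 mM NaCl, 1% NP-40, 0.5% deoxycholate, 0.1% SDS) and add protease and phosphatase inhibitors.
2. Combine 180 µL with fifteen whole flies and 1.4 mm ceramic beads.
3. Beat for 10 seconds three times, with cooling intervals, then hold on ice for 10 minutes.
4. Centrifuge for 5 minutes at 21,000 × g and withdraw 90 µL of supernatant.
5. Centrifuge this for another 10 minutes and withdraw 50 µL.
6. Run 30 µg in LDS sample buffer, and divide each lane's pS65-Ub intensity by its total-protein stain.

The algebra assumes specific signal, which a Pink1-null lane will check. Also, H is usually below detection in young flies, so she should compare the normalised mutant-minus-wild-type difference at each temperature and avoid dividing by a nearly empty lane.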